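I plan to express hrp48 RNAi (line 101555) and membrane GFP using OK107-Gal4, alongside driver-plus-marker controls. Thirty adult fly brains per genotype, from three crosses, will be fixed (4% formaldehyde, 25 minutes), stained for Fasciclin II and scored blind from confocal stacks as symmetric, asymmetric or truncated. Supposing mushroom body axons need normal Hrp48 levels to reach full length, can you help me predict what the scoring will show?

OK107-Gal4 is strongly active in all the main classes of Kenyon cell from early development, so the hairpin will be present when the α/β neurons extend their axons in the pupa. These axons stain most strongly for Fasciclin II. If they need normal Hrp48 levels to reach full length, an effective knockdown should leave some stopping short, giving shortened or thinned lobes. Membrane GFP will let you see that the axons themselves are short and have not simply lost their Fasciclin II.

RNAi is usually partial and varies between cells, and the two mushroom bodies develop largely independently. Some brains should therefore be affected on both sides, some on one, and some not visibly at all.

Could the hairpin disturb axons by silencing another gene, or through some nonspecific stress? To overturn the prediction, that effect would have to restore growth to Hrp48-depleted axons or wreck the mushroom bodies so thoroughly that you could not score them. Neither is likely, and any extra damage would tend to push the scores in the same direction. A second, non-overlapping hairpin or a rescue would matter if you wanted to prove the requirement from these scores, but here you are taking it as given.

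Expect nearly all control brains to be symmetric, with full-length dorsal and medial lobes. The knockdown group should have clearly fewer normal, symmetric brains and more with truncated lobes, along with asymmetric cases where one side is worse affected. The proportions will depend on knockdown strength, but thirty brains per genotype should reveal the shift if roughly a third or more are abnormal, and it should run the same way in all three crosses.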